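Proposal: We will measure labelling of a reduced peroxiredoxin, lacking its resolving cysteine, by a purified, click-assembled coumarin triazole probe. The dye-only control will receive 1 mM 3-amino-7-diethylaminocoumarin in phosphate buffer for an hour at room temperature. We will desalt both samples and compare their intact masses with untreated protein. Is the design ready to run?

Review: A control compound sits at high concentration beside a reactive residue, and such compounds can make products of their own. Maleimide dyes, for instance, are meant for cysteine but also label amines when left long enough.

With click probes, the danger comes from using the azide precursor as the control. At millimolar levels it can modify a reactive thiol within an hour without copper, giving a sulfenamide (azide mass minus N₂) and a species 32 Da below the parent.

That requires an azide. Your control is the corresponding amine, the appropriate compound for testing the fluorophore, and your probe's azide has already become a triazole. Run the comparison as written.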